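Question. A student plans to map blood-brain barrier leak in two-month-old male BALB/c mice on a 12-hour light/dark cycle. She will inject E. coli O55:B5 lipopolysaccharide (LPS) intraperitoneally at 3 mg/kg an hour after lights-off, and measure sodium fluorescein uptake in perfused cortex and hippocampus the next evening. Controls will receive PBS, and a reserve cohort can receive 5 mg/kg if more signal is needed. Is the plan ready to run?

Model answer. Her only way to strengthen the response is to enlarge one insult, which the animals must then survive. When the same dose drives both the wanted effect and general illness, the effect may become measurable only as animals begin to die.

Here, 3 mg/kg could make the barrier seem resistant, while 5 mg/kg could leave her mapping only the hardiest survivors. That can happen in C57BL/6 mice given one evening injection. In BALB/c it is only a suspicion, especially as results are mixed between laboratories.

She should first try repeating a lower dose. In C57BL/6 males, 2 mg/kg intraperitoneally one hour after lights-off on two consecutive days can give consistent leak with negligible mortality, for unknown reasons. She should pilot this in a few BALB/c mice, monitoring weight and humane endpoints, and measure fluorescein uptake 24 hours after the second dose. The mapping can begin if they survive and separate clearly from time-matched PBS controls.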